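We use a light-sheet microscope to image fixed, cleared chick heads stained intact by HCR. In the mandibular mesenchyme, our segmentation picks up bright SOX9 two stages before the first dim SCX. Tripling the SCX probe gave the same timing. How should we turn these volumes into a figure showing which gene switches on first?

Date both genes on fresh-frozen sections first. Your cleared heads were still stained as fixed whole mounts, which can miss weak facial expression and create a false lag. Tripling the probe does not exclude that.

Freeze unfixed heads in OCT, cut serial 12–20 µm sections, fix on the slide, and run HCR for both genes beside no-probe controls. Work back through the apparently negative stages until sections are negative as well. Evidence for this bias comes from mouse jaw, so compare the preparations at matched chick stages. Keep the volumes for anatomy.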